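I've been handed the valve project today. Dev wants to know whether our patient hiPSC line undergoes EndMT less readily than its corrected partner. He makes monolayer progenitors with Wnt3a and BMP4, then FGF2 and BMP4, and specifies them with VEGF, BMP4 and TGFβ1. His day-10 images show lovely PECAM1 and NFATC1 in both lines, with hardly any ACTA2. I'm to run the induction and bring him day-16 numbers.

What I need most is controls that are still endothelial on day 16, and Dev's images can't promise that. Cells made his way can pass on day 10 and then turn mesenchymal by themselves, probably because BMP4 and TGFβ1 both encourage EndMT. If the patient controls drifted more, I could mistake their smaller gap for resistance to induction. With no stability data, I should rederive both lines using only VEGF for specification.

I'll keep his progenitor stage. On day 4, I'll seed 100,000 cells/cm² on Matrigel in E6 with 100 ng/mL VEGF-165, plus 10 µM Y27632 for the first day. I'll feed E6 with the same VEGF dose every other day, leaving out BMP4, TGFβ1 and FGF2.

On day 10, I'll run flow cytometry, hoping for about 85–90% positive for each of GATA4, PECAM1 and NFATC1. I'll also save RNA and fixed wells. Controls then stay in the full 100 ng/mL VEGF, since I can't assume less would hold them. Induced wells get E6 with 100 ng/mL FGF2 and 50 ng/mL TGFβ1, without VEGF.

On day 16, I'll compare both arms with the saved samples, separately for each line. I want cobblestone controls with PECAM1, nuclear NFATC1 and no marked climb in COL1A1, POSTN, CDH2 or TWIST1. If we sequence, they should group with day 10, away from induced cells. For the corrected line, my rough guide is ACTA2 in one control cell in seven and half the induced cells.

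The recipe has support from only one line, through day 16, and labs differ in their results and in when drift appears. I'll therefore stain spare untreated wells on days 12 and 14 too. I must also tell Dev that these cells are less mature than adult valve endothelium, and that our readout won't separate conversion from overgrowth.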